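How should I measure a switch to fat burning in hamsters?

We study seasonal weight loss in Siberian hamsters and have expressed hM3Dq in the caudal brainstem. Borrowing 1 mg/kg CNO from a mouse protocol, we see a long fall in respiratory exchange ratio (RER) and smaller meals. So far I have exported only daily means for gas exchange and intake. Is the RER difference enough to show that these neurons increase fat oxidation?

An animal entering torpor eats little and relies on fat, so its RER falls even as its total fuel use shrinks. In mice, 1 mg/kg CNO can activate brainstem neurons strongly enough to cause a similar state. Receptor-negative controls will miss it, since it arises from the targeted cells. You need a dose at which your hamsters stay warm and keep their usual expenditure.

1. Allow three days of cage acclimation, then record three baseline days. Log room temperature, because housing below thermoneutrality favours torpor.
2. Test vehicle and 0.03, 0.1, 0.3 and 1 mg/kg CNO. This matters most, because dose can change the nature of the response.
3. Take body temperature beforehand and at 2 and 24 hours.
4. Using gas exchange in ml/h, compute RER as VCO2/VO2, expenditure in kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000, and fat oxidation in mg/h as 1.67 × (VO2 − VCO2). The last tells you whether more fat is actually burned.
5. Plot everything hourly. Expenditure may recover many hours before RER does, so your daily means could conceal a dip.
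6. Base your conclusions on the smallest effective dose that lowers neither expenditure nor temperature, and present stronger doses separately.
7. At that dose, remove food an hour before a daytime injection and see whether RER falls below the vehicle plateau, since smaller meals alone reduce it. Slower gastric emptying could still contribute.
8. Test conditioned taste avoidance before calling the smaller meals satiety, as a warm animal can still feel sick.

The suggestion of 0.03 mg/kg comes from one circuit in male mice, so let your own series set the hamster dose. If the effects never separate, describe them together. For now, give the dose and the reductions, and say that torpor-like suppression has not been excluded.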